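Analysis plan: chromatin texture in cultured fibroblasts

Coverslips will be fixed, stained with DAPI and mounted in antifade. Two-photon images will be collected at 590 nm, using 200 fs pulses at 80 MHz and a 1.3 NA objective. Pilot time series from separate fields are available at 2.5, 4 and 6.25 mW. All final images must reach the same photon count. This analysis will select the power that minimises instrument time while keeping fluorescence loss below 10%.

We will fit the bleaching exponent, since assuming a cube could wrongly exclude faster settings. Log–log slopes against power will give b from the fading rate per frame, k, and s from unsaturated signal. Limited evidence for mounted DAPI suggests 1 < b ≤ 2 and s near 1.7. Raising power 2.5-fold should thus multiply equal-count bleaching by 2.5^(b−s), roughly 0.5–1.3, against the 2.5 predicted by cubic bleaching with quadratic signal. We will adopt the highest power at which the required N frames give 1 − exp(−kN) below 0.10, then verify that loss in finished images.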